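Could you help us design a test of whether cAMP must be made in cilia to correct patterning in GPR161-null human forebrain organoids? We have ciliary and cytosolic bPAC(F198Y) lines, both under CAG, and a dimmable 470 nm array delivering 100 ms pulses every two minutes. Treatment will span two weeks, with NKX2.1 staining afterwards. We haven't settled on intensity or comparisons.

Phototoxicity is the usual fear, but your pulses are already well short of the 500 ms that can impair viability.

Notice instead that you want a fine distinction from a massively supplied protein. Oversupply tends to flatten differences, plausibly by exceeding the cell's restraints. Pharmacologists see this when a spontaneously active receptor, overexpressed, signals so much unaided that adding its agonist changes little.

Your equivalent is a cytosolic line that responds without ciliary targeting, possibly because continual cAMP production swamps compartmentalisation. At one generous intensity, you could wrongly dismiss location altogether.

Lasting cAMP elevation suppresses ventralisation here from cilium, cytosol or forskolin, so presume that your cytosolic arm dorsalises until shown otherwise. Run both lines through descending intensities for the full two weeks, with dark siblings, and measure cAMP in both compartments. Compare their dark-minus-light changes in ventral fraction as a construct-by-light interaction with a confidence interval. Specificity should appear as ciliary rescue where cytosolic cAMP rises without rescuing, although no such setting is guaranteed.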